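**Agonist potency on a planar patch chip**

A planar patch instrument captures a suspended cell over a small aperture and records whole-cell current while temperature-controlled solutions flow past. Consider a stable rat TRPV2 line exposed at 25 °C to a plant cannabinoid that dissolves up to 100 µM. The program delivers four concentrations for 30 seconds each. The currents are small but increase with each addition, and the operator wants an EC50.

Rat TRPV2 responses to a weak agonist can be both small and slow, so timed additions sample currents that are still growing. Solubility rules out higher doses. Prior heat activation enlarges the response, but at room temperature it can still climb for minutes. You therefore need both heat priming and warm recording.

Check that the chip and seals tolerate heating, and use a fresh chip for each run. In calcium-free, agonist-free solution, hold at −70 mV and heat once to about 60 °C at 5 °C/s. Look for steep activation near 55 °C. **Then keep the cell at 42 °C for the entire series.**

Record a stable baseline with voltage ramps from −100 to +100 mV, and advance each concentration only after a plateau. Subtract that baseline and fit I = Imax/[1 + (EC50/c)^h] separately at each voltage extreme, where c is concentration and h is the Hill coefficient.

If the curve saturates, report an apparent EC50 for primed channels at 42 °C. Evidence is limited, so check your instrument with identically heated vehicle and untransfected controls.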